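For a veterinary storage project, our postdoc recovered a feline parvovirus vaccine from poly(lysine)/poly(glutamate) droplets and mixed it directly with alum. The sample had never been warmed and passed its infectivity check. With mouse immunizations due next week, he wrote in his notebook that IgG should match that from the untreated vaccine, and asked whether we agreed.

We told him to anticipate a weaker IgG response. His sample still contains polypeptides, which may shield antibody sites or take up space on alum while leaving infectivity intact. They should be regarded as probable interference, despite the adjuvant reputation of polycations. Support for this is limited, and neither mechanism is established. He should test recovered and untreated vaccine side by side at equal antigen and alum doses, adding untreated vaccine in release solution as a vehicle control, and report the ratio of geometric mean titers with its confidence interval.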